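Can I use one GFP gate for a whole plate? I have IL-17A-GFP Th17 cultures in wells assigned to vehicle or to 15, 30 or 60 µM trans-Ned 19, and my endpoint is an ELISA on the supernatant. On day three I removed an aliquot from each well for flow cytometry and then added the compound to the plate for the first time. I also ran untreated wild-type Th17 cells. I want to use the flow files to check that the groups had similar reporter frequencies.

Set one cutoff on your untreated wild-type cells and apply it to all the aliquots. Select live, single CD4+ cells, put the GFP boundary at a fixed point such as the 99.5th percentile of that negative sample, and compare the percentages above it across your groups. This assumes the usual things, namely that the wild-type cells were activated in the same way and the detector settings stayed constant.

A shared gate becomes risky when the cells in the cytometer contain trans-Ned 19. The compound can contribute fluorescence to the GFP detector even without UV excitation, pushing negative cells over a vehicle cutoff and imitating a dose response. In that case, each concentration needs a gate drawn on GFP-negative cells given the same amount.

You took your aliquots before any compound went into the plate. The dose labels on those files only describe what the wells received afterwards, so there is no drug fluorescence to allow for. Go ahead with the common gate and report the values as baseline frequencies.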